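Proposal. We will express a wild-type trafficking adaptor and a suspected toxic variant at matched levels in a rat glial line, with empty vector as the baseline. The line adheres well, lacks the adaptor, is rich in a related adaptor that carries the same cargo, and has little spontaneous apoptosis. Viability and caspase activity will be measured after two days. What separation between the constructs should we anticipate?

Review. Your design treats the absence of a protein as the absence of its activity. Where a relative already provides that activity, a normal construct may amount to an overdose, and the benchmark itself starts killing cells.

The related adaptor could do this here. You might then see little separation, and abandon a correct hypothesis. I can't say that you will, because the overdose explanation is tentative and your protein is untested.

Since a redundant paralog can disguise a variant's acquired toxicity, please build its removal into the first experiment. Give control or paralog siRNA a day before each of the three plasmids, at a dose that vector cells tolerate. Verify depletion at harvest, express results relative to vector within each siRNA, and confirm with a second siRNA. Then state your prediction conditionally: if masking occurs, knockdown should relieve wild-type toxicity and leave the variant's intact.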